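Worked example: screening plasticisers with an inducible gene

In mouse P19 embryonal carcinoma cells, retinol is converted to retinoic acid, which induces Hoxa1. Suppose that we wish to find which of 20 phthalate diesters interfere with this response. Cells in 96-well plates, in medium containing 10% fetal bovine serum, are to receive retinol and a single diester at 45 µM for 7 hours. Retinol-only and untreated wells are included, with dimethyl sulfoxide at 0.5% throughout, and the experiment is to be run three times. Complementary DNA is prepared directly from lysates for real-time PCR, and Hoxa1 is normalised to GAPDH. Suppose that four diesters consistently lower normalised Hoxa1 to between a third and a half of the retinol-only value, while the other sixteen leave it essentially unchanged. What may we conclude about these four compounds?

The treated and retinol-only wells share the same solvent, serum and timing, so the main question is whether a diester could lower the ratio simply by harming the cells. Cell loss reduces Hoxa1 and GAPDH together and largely cancels. Sublethal injury need not cancel, because newly induced Hoxa1 depends on ongoing transcription while much of the GAPDH message was already present. However, it would have to remove half or more of the Hoxa1 signal within seven hours. That is substantial toxicity for 45 µM phthalate diester in 10% serum, where protein binding lowers the free concentration. The sixteen inactive compounds also argue against a general effect of the class, though they cannot clear each hit. I think toxicity is an unlikely explanation, and raw GAPDH threshold cycles and cell appearance would reveal gross damage.

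The reference itself could also shift, but GAPDH would have to rise two- to threefold to create these results. That is implausible over so short an exposure and would show as amplification roughly 1 to 1.6 cycles earlier. Inhibition of the reactions by carried-over diester is similarly unlikely after dilution, and would tend to affect both transcripts.

You can reasonably conclude that these four diesters interfere with retinol-induced Hoxa1 expression in P19 cells at 45 µM, reducing it by about half to two thirds. They are valid screening hits. The assay does not locate the affected step, which could be retinol uptake, oxidation to retinoic acid or receptor-driven transcription. A concentration series with a viability readout, comparing retinol with retinoic acid as the inducer, would be the natural next experiment.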